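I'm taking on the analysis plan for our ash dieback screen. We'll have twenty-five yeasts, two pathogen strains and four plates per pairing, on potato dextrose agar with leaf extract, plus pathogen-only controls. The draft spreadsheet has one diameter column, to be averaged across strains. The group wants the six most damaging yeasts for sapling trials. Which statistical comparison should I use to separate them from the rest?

Before choosing a test, I should ask whether the column contains the answer. It holds a cumulative quantity, and a running total doesn't fall when whatever produced it dies. No analysis of that total alone can separate a temporary check from a fatal one.

For this fungus, killers and other yeasts can produce much the same diameters, perhaps because lysis sets in after expansion. A statistically tidy top six could omit most of the killers. Averaging would hide still more, since killing can be specific to a strain.

So I need a second response, regrowth, and must request it before anyone throws plates away. Every coculture and control should supply an equal plug of pathogen, cut from a consistent spot away from the yeast, for about two weeks on fresh medium. I'll add a column for vitality, 100 × treated regrowth/control regrowth with the plug excluded, and another to flag yeast outgrowth. We also need a non-antagonistic isolate, as an inactive neighbour can take 15–30% off the diameter. Keeping the strains separate, I'll put first the yeasts that sharply reduce regrowth of either and inhibit the other beyond that control, then fill up with other killers and strong reversible inhibitors.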